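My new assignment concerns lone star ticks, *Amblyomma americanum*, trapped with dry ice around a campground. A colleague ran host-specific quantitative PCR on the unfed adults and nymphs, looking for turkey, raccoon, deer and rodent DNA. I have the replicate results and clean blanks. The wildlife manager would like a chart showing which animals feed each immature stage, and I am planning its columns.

I could head the adult results "nymphal host," but this is a three-host tick, so each adult has two meals behind it. In *Ixodes ricinus*, larval blood DNA can last through two molts and turn up roughly as often as nymphal DNA. Since meals often go undetected, an adult showing only turkey could have fed on that bird at either stage. An early amplification curve won't tell me which.

My columns will therefore be "larval hosts," filled from unfed nymphs, and "larval or nymphal meal, stage unresolved," filled from adults. Turkey plus raccoon in one adult counts as two meals once I exclude cross-reaction. Three hosts would need investigating. Within each column, I will divide each host's detections by all host detections, counting it once per tick across triplicates.

Naming nymphal hosts will take nymphs picked off animals. Support for carryover is sparse and inconsistent, and my species may differ. I should check by assaying colony adults with known, different larval and nymphal hosts at several ages after molting.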